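Can something still be there when two tests say that it has gone? Cell biologists follow broken DNA by staining two markers that gather at the damage. In some mutants both fade, possibly because their shared signalling pathway is impaired, yet drawing the DNA through a gel reveals persistent breaks. Indicators that rely on one process inherit its failures, and it takes a different kind of measurement to expose them.

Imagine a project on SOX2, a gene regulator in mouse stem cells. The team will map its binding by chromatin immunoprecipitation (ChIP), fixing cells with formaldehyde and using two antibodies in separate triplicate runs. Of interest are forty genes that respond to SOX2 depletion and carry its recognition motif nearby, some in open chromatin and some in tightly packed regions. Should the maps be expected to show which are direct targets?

Changing the antibody leaves the route to detection much the same. Where both stains need a working signal, both maps need fixed protein and DNA to be recovered together. Sites that resist recovery will look empty twice, and their genes may be written off as indirect.

The analogy cannot say which sites those are. For one yeast factor they tend to lie near transcription starts, whereas for SOX2 they lie mainly in closed chromatin. Expect the maps to agree fairly well while undercounting binding in the packed regions. Whether such hidden sites regulate genes is largely untested.

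A responsive gene with a nearby motif and no peak should therefore remain a candidate direct target. The team should consult other good ChIP datasets, then examine what is left without crosslinking or antibodies. One option is ultraviolet footprinting, provided that the motif contains adjacent pyrimidines. Irradiate cells and naked DNA, capture the forty regions, and look for damage differences that disappear when SOX2 is removed. Then mutate the occupied motifs to learn whether expression depends on them.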